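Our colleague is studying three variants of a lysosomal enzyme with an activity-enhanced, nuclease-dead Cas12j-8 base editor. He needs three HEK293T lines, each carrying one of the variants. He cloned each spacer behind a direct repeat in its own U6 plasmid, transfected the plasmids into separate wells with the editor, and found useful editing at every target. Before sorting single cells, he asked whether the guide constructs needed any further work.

His constructs are suitable, and he can go on to sorting. The question of guide release comes up when several spacers must act in the same cell from one transcript. In that setting, people tend to add tRNAs to compensate for the dead RuvC site, although this editor can work in HEK293T cells from repeats and spacers alone. He wants one variant per line, and each of his transcripts holds one spacer. There are no neighboring guides to separate, and combining them would introduce edits that he does not want.

He should use the editing frequency in each well to judge how many clones to grow, allowing extra because HEK293T cells often carry more than two copies of a locus. After expansion, he should sequence the target in each clone, confirm the intended allele fraction, and reject clones with unwanted bystander changes. Keeping several independent clones per variant, along with controls that received a non-targeting guide, will help him distinguish effects on the enzyme from ordinary differences between clones.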